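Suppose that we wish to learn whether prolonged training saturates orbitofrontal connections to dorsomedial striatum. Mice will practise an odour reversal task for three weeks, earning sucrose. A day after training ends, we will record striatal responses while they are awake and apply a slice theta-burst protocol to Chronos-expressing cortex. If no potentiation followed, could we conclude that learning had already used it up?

The argument draws its meaning from a probe's failure, yet the probe was proved under other conditions. Whenever a test is transplanted, a blank result has two readings: the subject has changed, or the test does not work there. Saturation is the first reading. The second is that theta-burst would not potentiate an untrained awake mouse either, in which case we would credit learning with a change it never made.

The second reading is plausible. Awake orbitofrontal–striatal responses can remain close to control values after theta-burst or 5 Hz stimulation, although several minutes at 60 Hz depress them markedly. Data are few, and laboratories obtain mixed results, with some awake pathways behaving much as slices do.

The conclusion must therefore wait for a local check. Give theta-burst to untrained and trained mice, each with time-matched controls receiving only test pulses, and record for 30 minutes before and after. Confirm that the light evokes spikes. In a separate session, cocaine at 20 mg/kg intraperitoneally should show that the response can rise acutely, though it cannot validate theta-burst. Consider saturation only if untrained mice potentiate beyond their controls and trained mice potentiate reliably less.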